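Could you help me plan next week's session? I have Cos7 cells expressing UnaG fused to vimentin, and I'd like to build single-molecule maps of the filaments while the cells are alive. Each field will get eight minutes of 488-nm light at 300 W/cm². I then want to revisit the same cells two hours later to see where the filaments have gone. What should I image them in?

Use glucose-containing medium with glucose oxidase, catalase and bilirubin. Prolonged light at your intensity immobilizes unprotected Cos7 cells, but with these additives they survive over 3 hours after up to 15 minutes. Aerated medium also wastes photons: scavenging keeps isolated UnaG lit about five times longer and makes fixed-cell molecules brighter, and blinking continues.

Two full recordings would exceed that exposure, so test your complete schedule, comparing movement, shape and viability with unlit cells in this and ordinary medium. If they stay healthy, go ahead with all three additives.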